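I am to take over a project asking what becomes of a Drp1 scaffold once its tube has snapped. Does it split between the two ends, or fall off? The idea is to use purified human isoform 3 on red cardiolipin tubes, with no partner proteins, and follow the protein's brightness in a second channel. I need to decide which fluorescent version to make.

I should make C-terminal mEGFP Drp1, show that it binds and responds to lipid by itself, and only then dilute it 1:1 with unlabeled protein.

My instinct would have been a small dye, but Alexa 488 maleimide on the native cysteines leaves Drp1 with almost no lipid-stimulated hydrolysis. That would be a poor reporter for events driven by GTP. GFP isn't harmless either. At either end it can cost over half the activity, and since labs' experiences conflict, I can't borrow anyone's verdict on a construct.

First I'll spin the preparation and remeasure the supernatant, as this fusion may be poorly soluble.

Then comes the test I care about most, with no unlabeled Drp1 in the reaction to disguise a bad probe. I need 1 µM fusion and 1 mM GTP at 37 °C, buffered in 20 mM HEPES pH 7.4 with 150 mM KCl and 1 mM MgCl₂. Half the reactions get 100 µM lipid as 100 nm liposomes, 25:75 cardiolipin:DOPC. Wild type gets its own matching set. I'll follow phosphate with malachite green and look for a clear rise with lipid. A high basal rate won't count as a pass.

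For binding, the fusion alone goes onto 25 mol% cardiolipin tubes for ten minutes, followed by a wash and an image.

If either test fails, I'll repeat both with N-terminal mEGFP. BODIPY-FL iodoacetamide, at about two dyes per monomer and with a mock-labeled control, is another fallback, although it raises basal activity and severing with it is unproven.

With both tests passed, I'll assemble 0.5 µM fusion and 0.5 µM unlabeled Drp1 on tubes with GMP-PNP at 25 °C, then add 1 mM GTP. I'll compare cutting against unlabeled protein on equally wide tubes, and start tracking the scaffolds.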